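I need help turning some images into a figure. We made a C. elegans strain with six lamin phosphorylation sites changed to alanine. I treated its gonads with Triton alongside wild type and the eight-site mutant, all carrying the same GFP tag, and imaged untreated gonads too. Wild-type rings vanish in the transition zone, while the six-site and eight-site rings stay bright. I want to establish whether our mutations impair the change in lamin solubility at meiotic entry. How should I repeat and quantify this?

Your extraction assay can answer this as it stands. It becomes misleading when a partial mutant loses lamin like wild type and is declared normal. Leftover phosphorylation may allow extraction even though lamin fails to move inward, and detecting that requires rim-to-interior ratios from unextracted gonads. Your mutant keeps its rings, so the assay has already exposed the defect you are asking about. Go ahead with the standard quantification.

1. Dissect age-matched animals of all three genotypes in the same session. Use the variation in your existing images to choose the number of gonads.
2. Incubate the gonads for five minutes in PBS containing 0.5% Triton X-100. Carry a detergent-free set alongside to show the starting signal.
3. Fix with 2% formaldehyde for ten minutes, wash, and collect images within a day, keeping confocal settings constant and avoiding saturation.
4. Locate mitotic, transition-zone and mid-pachytene nuclei. A DNA stain lets you recognize the transition-zone crescents even where lamin has disappeared.
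5. Measure mean rim intensity in equatorial planes and subtract background. For each gonad, calculate retention as 100 × mean meiotic rim/mean mitotic rim, keeping the meiotic stages separate.
6. Check the controls. Wild type should dip at meiotic entry and recover resistance by mid-pachytene, and the eight-site strain should hold its signal. Repeat any session in which wild type fails to extract.
7. Compare transition-zone retention directly between your mutant and wild type. Plot one point per gonad and give the difference with a confidence interval.

If the higher retention holds up, report that the six substitutions impair the normal gain in lamin extractability at meiotic entry. Keep the claim at that level, because resistance does not measure stiffness, prove that these residues are phosphorylated, or tell you which of the six matter.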